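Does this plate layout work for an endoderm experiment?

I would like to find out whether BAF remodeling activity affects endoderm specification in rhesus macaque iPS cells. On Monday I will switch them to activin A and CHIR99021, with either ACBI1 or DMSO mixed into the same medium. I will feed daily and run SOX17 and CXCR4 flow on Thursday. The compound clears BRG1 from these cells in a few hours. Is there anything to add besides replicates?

Best answer: Begin dosing on Sunday, in maintenance medium, and continue throughout. Otherwise cells may respond to activin while BRG1, or the chromatin state it maintained, is still there, hiding a real requirement. On Monday, verify depletion and unchanged OCT4 and NANOG.

Keep Monday and Tuesday starts, dosed until harvest, to see when treatment must begin. Separately, wash out Sunday-treated wells on Monday, Tuesday or Wednesday, checking that BRG1 returns, to see when it can stop. The one-day lead comes from human neural induction, so try Saturday too before trusting a negative.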